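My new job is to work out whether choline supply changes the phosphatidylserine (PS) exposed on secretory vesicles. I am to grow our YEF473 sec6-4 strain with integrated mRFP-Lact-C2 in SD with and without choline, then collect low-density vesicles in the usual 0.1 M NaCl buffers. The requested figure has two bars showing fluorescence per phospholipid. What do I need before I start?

I need to know where zero PS sits on that figure. With SD cultures, PS-free cho1Δ vesicles read about two-thirds as high as the parent's, so a bar that shrinks by a third might mean nothing is left exposed. YPDA would lower the background four- to fivefold, but I can't make it choline-free.

I also can't assume the background holds steady when the recipe changes. That means a cho1Δ preparation for each medium. The mutant will need 1 mM ethanolamine when choline is absent, so every flask gets it. I'll include the parent with binding-deficient Lact-C2-AAA too, and check that the ordinary parent clearly exceeds cho1Δ across replicates.

Two low controls would let me compare directly. If both are similarly high, I'll try subtracting each medium's cho1Δ value, though that is an unproven fix that presumes equal background between strains and a linear response, and it inflates the relative error. If they differ, I'll show both baselines.

I'll set up six cultures per replicate, with three strains in each medium.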